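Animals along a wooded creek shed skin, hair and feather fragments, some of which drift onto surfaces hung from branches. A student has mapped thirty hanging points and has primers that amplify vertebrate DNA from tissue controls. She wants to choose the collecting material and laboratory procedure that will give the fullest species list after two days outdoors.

For one species on one collector, let c be the chance of capture, e the chance that captured DNA is extracted, and a the chance that extracted DNA is amplified and identified. Detection requires all three, so p = c × e × a.

Choosing by stickiness considers only c. Yet the surface enters the extraction too, so e and a can depend on surface and kit jointly. She must therefore select a pair.

Algebra cannot name that pair, but practical experience favours dry sterile cotton gauze with DNeasy Blood & Tissue, lysed whole for an hour without beads. Paraffin gauze, or cotton with a less suitable kit, may shorten the list by half or more. Adhesive plate seals cause trouble at amplification, giving stubborn off-target bands.

With n independent collectors, detection becomes 1 − (1 − p)^n. Wildlife often has a small p, so she should hang more than twelve and add others while new wild taxa keep appearing.

The separate factors are unmeasured and experience is sparse. She can test the choice with neighbouring collectors of matched area, drawing lots for kits.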